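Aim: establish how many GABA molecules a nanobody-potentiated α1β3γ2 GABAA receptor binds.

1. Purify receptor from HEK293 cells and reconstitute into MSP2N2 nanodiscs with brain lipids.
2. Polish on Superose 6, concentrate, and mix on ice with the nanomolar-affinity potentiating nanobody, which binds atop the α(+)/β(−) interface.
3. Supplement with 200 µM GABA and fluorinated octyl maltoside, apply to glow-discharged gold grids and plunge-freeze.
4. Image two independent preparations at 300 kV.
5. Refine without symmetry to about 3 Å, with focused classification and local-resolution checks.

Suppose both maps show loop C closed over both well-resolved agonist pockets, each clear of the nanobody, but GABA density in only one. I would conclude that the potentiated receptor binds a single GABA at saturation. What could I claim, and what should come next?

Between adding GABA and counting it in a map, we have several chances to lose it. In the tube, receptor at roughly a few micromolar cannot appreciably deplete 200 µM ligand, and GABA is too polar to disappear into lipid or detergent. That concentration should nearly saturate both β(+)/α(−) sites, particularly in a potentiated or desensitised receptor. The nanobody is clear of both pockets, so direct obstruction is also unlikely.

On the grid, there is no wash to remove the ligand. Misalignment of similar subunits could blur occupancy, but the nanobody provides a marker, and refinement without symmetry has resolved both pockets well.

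Poor visibility is also less likely when GABA shows in the other pocket. But could GABA get in? The nanobody arrives first, and a potentiator favours the agonist-bound conformation, so it may close loop C over an empty pocket from a distance, most plausibly on the β subunit it touches.

That would matter when a tight activating binder has a head start and freezing follows before the pocket reopens, as could happen with our nanomolar nanobody on ice. It is less likely with a silent or rapidly dissociating binder, incubation to equilibrium, or agonist added first.

We can claim only one resolved GABA with nanobody added first. Next, we should preincubate with 200 µM GABA, then add nanobody and freeze as before. Two filled pockets would overturn the one-GABA conclusion, while a persistently empty one would argue against trapping.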